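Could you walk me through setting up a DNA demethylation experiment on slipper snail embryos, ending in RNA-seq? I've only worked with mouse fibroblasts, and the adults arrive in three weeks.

I'd start by piloting several inhibitors, since fibroblast staples like decitabine and azacytidine can wreck invertebrate embryos with little demethylation. I'm assuming Crepidula fornicata.

1. Before arrival, set up aerated tanks at 18 to 20 °C and order inhibitors and algal feed. Females brood beneath the shell, so transparent dishes help you spot fresh egg masses.
2. Open capsules with forceps and rear embryos in gelatin-coated dishes of filtered seawater with penicillin and streptomycin. Practise this and RNA extraction first.
3. Split early broods among vehicle, GSK-3484862 (around 5 µM), zebularine (10, 25, 50 and 100 µM) and decitabine (0.1, 1 and 10 µM), with matched DMSO. GSK-3484862 inhibits DNMT1 without being incorporated into DNA, so may be gentlest, but needs testing in your snail. Replace daily from frozen aliquots because decitabine degrades in water.
4. Score survival and stage daily, and measure methylation after two to four days by low-coverage bisulfite sequencing or mass spectrometry. Choose the compound and lowest dose that reduce it across three broods while preserving gastrulation and body plan.
5. Split at least four mothers' broods between drug and vehicle, more if the pilot's loss is small or variable. Collect at matched stages, because delay alone changes expression.
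6. Start with 100 to 200 embryos per sample in TRIzol, saving siblings to confirm demethylation. Spin out yolky debris before adding chloroform, then finish with a column and DNase.
7. Request stranded poly(A) libraries at about 30 million read pairs each.

Warn your core that molluscan 28S rRNA often splits when heated, so good RNA can score poorly.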